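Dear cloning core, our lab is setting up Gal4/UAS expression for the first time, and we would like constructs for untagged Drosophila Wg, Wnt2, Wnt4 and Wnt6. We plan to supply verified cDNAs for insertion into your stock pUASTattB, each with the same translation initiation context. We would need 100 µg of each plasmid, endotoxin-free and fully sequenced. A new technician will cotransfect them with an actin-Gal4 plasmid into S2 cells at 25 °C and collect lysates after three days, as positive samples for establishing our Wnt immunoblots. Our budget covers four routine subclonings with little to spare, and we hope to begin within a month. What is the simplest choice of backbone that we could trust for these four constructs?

For these constructs, we only need enough of each Wnt in a lysate to give a recognizable band, so let's see whether anything about pUASTattB would prevent that.

The vector needs Gal4, which the actin-Gal4 cotransfection supplies, and three days at 25 °C is a suitable expression window. Its attB site and white marker are there for making flies and shouldn't interfere with transient expression. Its SV40 untranslated region can give lower expression than optimized UAS vectors, but we have many plasmid copies per transfected cell and a strong driver, and we aren't chasing maximum yield.

Could the Wnts themselves be the difficulty? Their lipid modification and dependence on dedicated secretion machinery would matter if we wanted active protein in the medium. We are collecting cells, so protein retained in the secretory pathway still counts. Leaving them untagged avoids disturbing their processing, and the verified cDNAs, shared initiation context and full sequencing cover the likely construct errors. The four may accumulate to different levels, but positive samples needn't match.

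Would a direct actin promoter vector be simpler for a new technician? It would remove one plasmid from the mix, but plasmids transfected together largely enter the same cells. We would gain little for the expense of obtaining another backbone. A copper-inducible vector would add a step we don't need.

The remaining way to be misled is to mistake a background band for a Wnt, since the blots are new. Changing the backbone wouldn't help with that, and our set already provides the comparison, because each antibody's intended lysate can be read against the other three.

We should use the stock pUASTattB for all four, as four routine subclonings. We can be highly confident in that choice and expect each construct to produce its Wnt in the lysate, with band strength depending on the antibody.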